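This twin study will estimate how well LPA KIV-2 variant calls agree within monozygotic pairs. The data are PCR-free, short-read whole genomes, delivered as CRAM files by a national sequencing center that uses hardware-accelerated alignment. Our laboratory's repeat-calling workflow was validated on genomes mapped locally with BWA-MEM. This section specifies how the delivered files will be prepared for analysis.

Remap every read before extracting KIV-2. Each whole CRAM will be grouped by name, converted to paired FASTQ, and aligned to the full genome using our validated aligner, version, options, and reference. Single-unit realignment inherits the center's allocation of reads between the repeat and its neighbors, so both twins could share false or missing calls and still agree. Our validated accuracy cannot be assumed for those alignments. Because the effect in whole genomes is uncertain, remapping may be waived only if a subset analyzed by both routes yields matching calls.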